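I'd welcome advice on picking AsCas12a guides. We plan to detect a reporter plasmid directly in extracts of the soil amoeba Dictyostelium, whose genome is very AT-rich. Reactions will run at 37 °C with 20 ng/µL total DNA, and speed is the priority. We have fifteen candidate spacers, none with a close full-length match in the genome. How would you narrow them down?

Most people would fear false positives from the host, but your lack of close full-length matches largely answers that.

Consider instead that a scarce target shares its detector with a mass of other material. Anything that occupies a limited partner can suppress signal without producing any itself. On a test strip, excess labelled antibody can weaken the line, probably by taking the sites required for capture.

Here, genomic sites with a PAM and a short seed match detain Cas12a, so plasmid-positive extracts could look negative. Minimising those sites would steer you towards GC-rich seeds, and possibly a slower guide. In random DNA, slowdowns vary severalfold despite equal decoy counts. Purine-rich, low-GC seeds tend to cope best, and pyrimidine-rich ones, notably uracil-rich ones, worst.

Whether that advantage survives in an AT-rich genome is untested. Shortlist guides with five or more purines, chiefly adenine, in their first eight bases, checking for matches to abundant repeats. Add your lowest-count guide for comparison. Test them in triplicate with and without 20 ng/µL plasmid-free amoeba DNA, subtract no-target controls, and select by half-time in that DNA.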